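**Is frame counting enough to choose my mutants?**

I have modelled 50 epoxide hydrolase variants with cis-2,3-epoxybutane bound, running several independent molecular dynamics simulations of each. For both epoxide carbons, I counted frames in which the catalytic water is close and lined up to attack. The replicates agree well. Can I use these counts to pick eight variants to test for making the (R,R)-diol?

**Best answer**

A hasty ranking could come out backwards if you swapped the carbon labels, so confirm which attack gives the (R,R)-diol, remembering that the attacked carbon inverts. After that, yes, use your counts.

Counting near-attack conformations becomes unreliable when the reacting atoms bear bulky or conjugating groups, such as phenyl rings. The deciding clashes and orbital alignment then seem to develop only at the transition state, which calls for a large DFT cluster model. Your epoxide carbons each carry just a methyl group and a hydrogen, so that concern does not apply.

Use identical distance and angle cutoffs for both carbons. For each variant, estimate the enantiomeric excess as (W − U)/(W + U), where W and U count frames leading to the wanted and unwanted diols. Calculate it per replicate to see the spread, and be cautious with variants that rarely reach either pose. Then express the best eight and measure their products by chiral GC alongside the parent, as you would after any computational screen.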